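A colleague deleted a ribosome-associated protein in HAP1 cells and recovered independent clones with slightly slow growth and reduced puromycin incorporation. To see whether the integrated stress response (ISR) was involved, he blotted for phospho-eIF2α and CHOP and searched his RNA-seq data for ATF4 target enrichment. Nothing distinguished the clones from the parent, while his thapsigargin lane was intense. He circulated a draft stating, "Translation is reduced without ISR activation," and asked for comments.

The draft should say that the markers were unchanged and that mild activation remains possible. Adaptation in stable clones may dampen phosphorylation and transcription together, so three negative readouts offer less reassurance than they seem to. The intense control lane establishes sensitivity only to strong stress.

He should test ATF4 translation with a red fluorescent reporter carrying ATF4's two upstream open reading frames, normalized to GFP from a separate copy of the same promoter. On each of four days, he should run at least 5,000 single cells per sample through a flow cytometer and divide the median per-cell red/GFP by that of vehicle-treated parental cells.

Activation is supported if the clones consistently exceed 1 and return toward the parent both with the inhibitor ISRIB (initially 500 nM for 24 hours) and with re-expression of the deleted protein. He must check that GFP loss alone is not responsible and test whether ISRIB affects the clones more than the parent. These checks matter because the assay's detection limit is unknown.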